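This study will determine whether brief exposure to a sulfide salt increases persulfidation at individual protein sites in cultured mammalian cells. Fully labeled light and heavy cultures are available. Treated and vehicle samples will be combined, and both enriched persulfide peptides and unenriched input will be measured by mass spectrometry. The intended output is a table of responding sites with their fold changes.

The main experiment will proceed only after a pilot compares sulfide and a positive control (200 μM Na₂S₄, 30 minutes) with vehicle in our cells. Short sulfide treatments can yield almost no increased sites under conditions where polysulfide increases most, so a negative result without that control would be ambiguous.

Three decision rules will apply. If both donors shift the distribution, we will continue. If polysulfide alone does, we will record no detectable sulfide response and vary dose and duration. If neither does, we will pause to review reagents, enrichment, and normalization.

Eluted peptides lacking cysteine will be excluded, and the remaining ratios divided by the input's non-cysteine median. Sites quantified in at least three of four label-swapped replicates will qualify at 1.3-fold or more with p ≤ 0.05 (one-sample t-test of log ratios). Isolated hits must withstand multiple-testing correction.

Site-level expectations rest on one cell line and may not transfer. Sulfide salts can elevate total persulfidation in other systems over 1 to 24 hours, and the source of this inconsistency is unknown. We will therefore also measure total persulfidation in parallel cultures.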